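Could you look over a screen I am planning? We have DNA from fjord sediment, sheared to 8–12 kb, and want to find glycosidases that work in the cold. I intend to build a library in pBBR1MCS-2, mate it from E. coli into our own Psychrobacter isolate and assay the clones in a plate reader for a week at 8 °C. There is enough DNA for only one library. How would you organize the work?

Build the library in a shuttle carrying a native Psychrobacter replicon, and try it empty in your isolate before spending any sediment DNA. The host range of pBBR1MCS-2 does not reliably include Psychrobacter, so an excellent library could be delivered and never replicate. Keep that backbone unchanged only if it is shown to work in your isolate.

First, obtain a shuttle that also has an E. coli origin, a transfer origin and a suitable marker, or add a native replication module to your present vector. Avoid replicons resembling your isolate's own plasmids. For inserts this long, consider one from a large plasmid, although the advantage is unproven.

Second, compare transconjugants per recipient for the empty shuttle and plain pBBR1MCS-2. Findings conflict between laboratories, and the plain vector serves for complementation in at least one strain. Success with the shuttle alone implicates replication. If both fail, verify transfer into a permissive host before investigating selection, restriction and other replicons.

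Third, recover intact plasmid and count the fraction of colonies remaining resistant after an unselected week at 8 °C. Ligate your library once those checks pass.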